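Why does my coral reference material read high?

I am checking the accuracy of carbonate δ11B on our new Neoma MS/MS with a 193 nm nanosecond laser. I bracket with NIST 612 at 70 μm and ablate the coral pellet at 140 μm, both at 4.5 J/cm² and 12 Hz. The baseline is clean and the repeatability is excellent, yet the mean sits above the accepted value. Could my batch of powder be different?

Suspect the unequal spots first. On this instrument, a carbonate beam wider than the glass beam can push δ11B up, even though older spectrometers show a drop. The pre-cell filter cleans the baseline but leaves laser-induced bias.

Rerun both materials at 70 μm with all other settings shared. Keep the diameters equal even if the pellet ablates twice as fast, since balancing mass brings no benefit here. The effect has not been widely tested, so measure triplicates and calculate δ11B(140 μm) − δ11B(70 μm), leaving the glass at 70 μm. A resolvable positive difference confirms it.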